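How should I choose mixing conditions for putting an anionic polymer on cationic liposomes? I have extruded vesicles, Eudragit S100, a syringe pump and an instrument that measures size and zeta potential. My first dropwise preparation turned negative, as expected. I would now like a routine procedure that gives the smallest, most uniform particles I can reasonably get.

Most people compare a few drip rates and stop when the sizes match, but all of those rates may be slow enough to cause similar aggregation. The likely explanation is that vesicles coated early become negative and attach to positive ones added afterward. Delivering everything within seconds lets them switch sign together and repel each other. Surplus polymer cannot ensure that by itself.

1. Record the diameter, polydispersity index (PDI) and zeta potential before coating.
2. Start with liposomes at 5 mM lipid and an equal volume of 2.5 mg/mL S100 in 100 mM phosphate, pH 8. Always put the liposomes into the polymer, stirring at 1000 rpm on ice, and continue for 30 minutes.
3. Work out delivery time as volume divided by rate. For 1 mL, 10 µL/s takes 100 seconds and 250 µL/s takes four.
4. Run replicates at both those rates and with a single fast shot from a pipette. This is the comparison that matters most. You can call rate irrelevant only if even the shot brings no improvement.
5. Select the reproducible condition with the lowest diameter and PDI relative to your starting vesicles. Use zeta only to confirm adsorption, because it hardly changes with rate.
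6. If aggregates remain, increase stirring, dilute the liposomes or raise their charge. Also move the polymer concentration both down and up with everything else fixed. Too little causes clumping. More S100 tends to help as far as 2.5 mg/mL, but higher levels are untested, and other polymers can give larger particles as their concentration rises.
7. Inspect your chosen preparation by electron microscopy, since a low PDI can conceal clusters.

The mechanism is inferred, and support for the rate effect comes from one bench-scale formulation. Treat 250 µL/s as a starting value and let your own comparison decide.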